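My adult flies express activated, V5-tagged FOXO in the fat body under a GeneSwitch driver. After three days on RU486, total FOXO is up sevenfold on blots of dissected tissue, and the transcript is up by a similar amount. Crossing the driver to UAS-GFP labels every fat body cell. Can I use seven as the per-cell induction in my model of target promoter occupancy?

You first need an anti-V5 stain, because FOXO may accumulate in a minority of cells even where GFP fills them all. Both of your assays would conceal that. Image identically treated flies alongside uninduced controls, scoring every fat body cell by DAPI. If the cells brighten together, keep seven. Otherwise, measure the proportion, f, above the control threshold and assign those cells 1 + 6/f, assuming similar cells and an unchanged remainder. One third responding would mean nineteenfold. Calculate occupancy for each group, then take the weighted average.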